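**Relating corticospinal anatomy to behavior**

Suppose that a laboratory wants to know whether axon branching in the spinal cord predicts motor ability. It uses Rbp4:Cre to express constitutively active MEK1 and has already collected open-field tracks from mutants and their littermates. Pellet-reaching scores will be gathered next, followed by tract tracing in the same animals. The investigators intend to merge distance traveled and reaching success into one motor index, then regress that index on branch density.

Behavioral scores arise from the whole animal. Reaching depends on appetite as well as dexterity, and distance depends on health as well as motor circuits. In this cross, recombination also occurs in the liver and causes it to enlarge. One genotype could therefore alter axons through the cortex and lower activity through the liver, producing a correlation even if branching has no effect on walking. Littermate controls cannot remove this confound.

Collecting the reaching scores presents a more urgent problem. Customary food restriction, even with a 90% weight limit, can cause sickness and death in these mutants, and liver mass may obscure wasting. How often this happens, and why, is unsettled. Obtain the data as follows.

1. Examine a few age-matched mutants and littermates for hepatic recombination and liver weight relative to body weight.
2. Provide sucrose pellets in the cage for at least seven days. Allow two days for chamber habituation and another two for shaping.
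3. Replace rationing with a fast of 2-4 hours before a single daily 5-minute session. Keep food freely available otherwise, and handle all groups alike.
4. Try the two-hour fast first, lengthening it only for insufficient reaching in healthy mice. Run a separate pilot for females or for training beyond five days.
5. Assess body condition daily. Suspend fasting and consult a veterinarian if animals become unwell, and necropsy any that die.
6. Include animals with at least 20 reaches in shaping. Calculate success as successful reaches divided by attempts, compare attempts and exclusions by genotype, and confirm learning in controls.

Relate branching to reaching success with genotype taken into account, and abandon the merged index. Present distance separately as spontaneous activity, noting that a hepatic contribution is plausible but unproven. Rotarod performance and another driver covering layer V provide useful context. Normal distance with Nex:Cre, for example, weakens a cortical explanation without eliminating it. Locating the effect in layer V requires activation limited to the brain, as with a locally injected Cre-dependent virus.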